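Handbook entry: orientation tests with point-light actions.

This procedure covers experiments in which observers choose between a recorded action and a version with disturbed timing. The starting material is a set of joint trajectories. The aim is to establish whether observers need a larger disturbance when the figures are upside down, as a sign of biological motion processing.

A quick design that shifts entire limbs can falsely suggest that biological motion processing is absent, because its thresholds barely change with inversion.

1. Draw three offsets within ±kS/2, so that strength k scales with clip duration S.
2. Assign one to each joint of a limb, because breaking limbs internally produces the upright advantage.
3. Reuse those offsets, reshuffled, in the other limbs, keeping mean offsets equal.
4. Estimate threshold k separately by orientation, since inversion should roughly double it.
5. Pilot both schemes, because support is limited to fighting pairs shown with short-lived dots.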